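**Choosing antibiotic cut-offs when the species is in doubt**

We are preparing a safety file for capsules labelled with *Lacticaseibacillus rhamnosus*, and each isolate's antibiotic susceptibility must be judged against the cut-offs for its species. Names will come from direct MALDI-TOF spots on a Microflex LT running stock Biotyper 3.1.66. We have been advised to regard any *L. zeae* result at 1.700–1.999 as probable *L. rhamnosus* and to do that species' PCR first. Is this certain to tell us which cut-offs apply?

**Answer.** It will for nearly every such isolate, though an occasional one may be negative and need more testing. Under your conditions, some *L. rhamnosus* isolates are reported as low-scoring *L. zeae*, and the match list omits their true species. The reason is unsettled, but PCR reads DNA and works whatever the reason is.

**Why it matters.** Accepting the printed name, or falling back to genus, risks judging the isolate against the wrong cut-offs and leaving the declared organism out of your file. Sequencing 16S will not reliably correct this.

**Action.** Extract DNA from a fresh anaerobic MRS culture. Amplify with PrI/RhaII, which detects *L. rhamnosus* but not *L. zeae*, using the published MgCl₂ and cycling conditions. Include positive and negative controls and read the products on 1.2% agarose. A negative with amplifiable DNA goes on to *L. casei* and *L. paracasei* tests, with true *L. zeae* still a candidate. For the expected positives, confirm with another species-specific PCR and apply the *L. rhamnosus* cut-offs.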